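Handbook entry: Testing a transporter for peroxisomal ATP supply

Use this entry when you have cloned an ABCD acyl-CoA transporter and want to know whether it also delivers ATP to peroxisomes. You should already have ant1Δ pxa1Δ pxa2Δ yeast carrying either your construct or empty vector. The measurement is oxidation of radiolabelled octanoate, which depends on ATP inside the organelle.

1. Preculture for at least 24 hours in selective 0.5% glucose medium. Use a promoter such as CTA1, because expression must continue without oleate.
2. **Grow overnight at 28°C in 2% ethanol medium, leaving out oleate and its ester Tween 80.** This choice matters most. Oleate, the customary inducer, becomes oleoyl-CoA, which apparently competes with ATP and hides ABCD2 and ABCD3 activity even after washing. Ethanol leaves enough β-oxidation capacity to measure.
3. Wash and incubate at OD600 0.1 in saline with 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate for one hour at 28°C. Seal the vials to retain CO₂.
4. Stop with perchloric acid and trap CO₂ overnight in NaOH. Add labelled CO₂ and acid-soluble products, since both come from oxidation, and divide by time × cell number.
5. Compare with ethanol-grown empty vector, because the host has residual activity.
6. Confirm positives with a peroxisomal ATP sensor, because oxidation also needs CoA.
7. Add the transporter's preferred fatty acid to a parallel culture and look for a smaller gain, because competition is only inferred from intact cells.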